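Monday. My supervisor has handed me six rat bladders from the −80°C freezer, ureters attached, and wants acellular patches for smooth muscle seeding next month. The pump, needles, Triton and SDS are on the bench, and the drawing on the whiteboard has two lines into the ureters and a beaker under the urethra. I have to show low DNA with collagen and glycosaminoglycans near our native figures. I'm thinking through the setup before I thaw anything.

I'll cut the apex off first and put the beaker under that opening. Detergent should pass from the ureters across the lumen and straight out, at 3 ml/min. Any bulging means I clear or widen the hole.

Following the drawing would fill the organ. Although that sounds good for penetration, it tends to leave double or triple the DNA, thin the wall and remove much of the matrix I'm meant to keep. The evidence is slim, so I'll check one bladder against our native figures before committing the rest.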